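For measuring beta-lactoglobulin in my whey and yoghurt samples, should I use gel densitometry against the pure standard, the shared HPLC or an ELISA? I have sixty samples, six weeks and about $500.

I'd use the shared HPLC, provided a suitable column is available and the fees fit. Sixty samples plus standards and some duplicates need roughly 50 instrument hours, so check the rate first.

Use a 300 Å C4 or C8 column with 0.1% TFA in both solvents, starting with about 30 to 50% acetonitrile over 20 minutes and detection at 214 nm. Calibrate from 0.02 to 1 mg/mL and sum the A and B variant peaks. For native protein in whey, adjust to pH 4.6, spin, dilute and filter.

The catch is yoghurt, where heating has bound most of the beta-lactoglobulin to casein and other proteins, so analysing only the liquid misses it. For total content, extract whole samples for an hour in 6 M guanidine hydrochloride with 20 mM DTT, buffered near pH 7, and treat whey and standards identically. Spend the first week checking spike recovery and separation from caseins.

If HPLC costs too much, reducing 15% gels with Coomassie are affordable and adequate for differences above roughly 20%. Run duplicates, with five standards spanning 0.25 to 4 µg on every gel.

I'd choose ELISA only for trace allergen levels. Duplicates would need two kits, probably exceeding your budget, and heating changes the antibody response.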